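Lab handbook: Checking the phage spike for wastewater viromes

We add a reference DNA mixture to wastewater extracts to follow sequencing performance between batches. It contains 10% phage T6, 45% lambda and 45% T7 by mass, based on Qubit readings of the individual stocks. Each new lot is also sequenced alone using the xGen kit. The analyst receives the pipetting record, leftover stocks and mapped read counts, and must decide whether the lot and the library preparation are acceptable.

These counts arise from two things: the mass that entered the tube and the efficiency with which it became library. T6, like T4, has glucosylated hydroxymethylcytosine. Qubit appears to under-read such DNA about threefold, while single-stranded ligation recovers it fairly well. A minor component can thus reach roughly two to three and a half times its labeled share, and checking against the label could fail a good library.

1. Purify each stock thoroughly, because residual RNA and nucleotides raise absorbance and imitate dye under-reading.
2. Measure each by absorbance and Qubit, and divide the first concentration by the second. This is the key check, because it exposes an input error independently of sequencing.
3. Divide each ratio by the typical ratio for lambda and T7 to obtain k. This removes the ordinary disagreement between the assays. Pending measurements, use 3 for T6 and 1 for the others. The default rests on limited T4 evidence, so T6 needs its own value.
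4. Calculate expected share as k × m divided by the sum of k × m, where m is Qubit mass. The default weights are 30, 45 and 45, giving 25% T6 and 37.5% for each other phage. Divide by genome length and renormalize only when reporting copies.
5. Judge the reads against those shares. An excess that matches points to quantification. A somewhat smaller excess is plausible because some library penalty may remain.
6. Blend future lots by absorbance, and omit k for them, because their volumes no longer depend on the dye. To assess remaining bias, sequence matched absorbance-balanced blends containing either the modified genome or a less modified counterpart.
7. Keep the ligation chemistry, because these expectations depend on it. Tagmentation gives T4-like DNA a severalfold smaller share, and multiple displacement amplification cuts it a hundredfold or more.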